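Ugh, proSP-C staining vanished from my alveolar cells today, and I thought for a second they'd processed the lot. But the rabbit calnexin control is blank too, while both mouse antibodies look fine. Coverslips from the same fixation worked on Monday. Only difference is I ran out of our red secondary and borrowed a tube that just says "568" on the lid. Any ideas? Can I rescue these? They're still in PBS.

My bet is that the borrowed secondary isn't anti-rabbit. "568" only names the dye, and assuming your proSP-C antibody is also rabbit, the wrong species would blank both. The coverslips should be rescuable because the primaries will still be bound.

Keep them dark at 4°C and try one first. Wash three times in PBS, block for 20 minutes, then add a known anti-rabbit secondary at 1:500 for an hour at room temperature. Wash again and look before mounting. A 555 or 594 will do, as will 647 if that channel is free.

Before you start, ask the owner what's in the tube and check the red channel on a co-stained coverslip. If it mirrors the mouse pattern, you borrowed anti-mouse, so put the rabbit stain in far-red. If the tube is anti-goat, use donkey anti-rabbit.

If it really is anti-rabbit, it may be degraded or already diluted, and the same rescue applies. Should the restain also be blank, view Monday's slide with today's settings. A blank there points to the laser or filters, while a good signal means you should repeat the rabbit primaries overnight at 4°C, followed by fresh secondary. Once calnexin is back, you can interpret the proSP-C.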